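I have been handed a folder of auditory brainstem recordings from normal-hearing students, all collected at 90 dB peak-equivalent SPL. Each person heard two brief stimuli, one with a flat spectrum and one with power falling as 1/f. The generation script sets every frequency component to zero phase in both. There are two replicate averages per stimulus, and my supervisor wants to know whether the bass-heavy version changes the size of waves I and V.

Loud and bass-heavy makes me think of chirps. They realign cochlear regions but also shrink basal responses, probably because low-frequency drive reaches the base out of step with its own frequencies. Pink spectra worsen that loss without adding percentage apical gain, so chirp benefit falls even for wave V.

But zero phase means both my stimuli are clicks. Neither staggers its frequencies, so that loss cannot arise here. I'll average the replicates, measure each wave from peak to trough, and report paired pink-minus-white differences with confidence intervals.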